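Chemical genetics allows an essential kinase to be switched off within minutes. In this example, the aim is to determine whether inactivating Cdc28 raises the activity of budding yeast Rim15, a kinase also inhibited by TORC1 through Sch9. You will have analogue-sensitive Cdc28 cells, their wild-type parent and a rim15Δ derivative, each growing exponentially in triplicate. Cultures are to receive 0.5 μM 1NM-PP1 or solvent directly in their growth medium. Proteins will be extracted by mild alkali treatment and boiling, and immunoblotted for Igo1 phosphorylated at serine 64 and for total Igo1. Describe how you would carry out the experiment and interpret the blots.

Igo1 serine 64 is a direct Rim15 target, so its phosphorylation is a suitable readout, provided extraction preserves it. Mild alkali extraction was developed for budding yeast, although for recovering total protein. Phosphoserine can undergo elimination in base, but a few minutes in dilute alkali should remove little. Prolonged washing could starve cells and activate Rim15, but prompt harvesting limits this, and solvent controls would expose it.

Another possibility is that treatment lowers TORC1 activity. An off-target effect is unlikely at 0.5 μM and would appear in the treated parent. Adding drug directly also avoids a nutrient shift. A secondary effect of Cdc28 arrest is more plausible after hours than minutes, and even then Cdc28 inactivation would have raised Rim15 activity. Only a claim of TORC1 independence would require more, such as showing that Sch9 phosphorylation persists.

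The experiment can therefore proceed as planned. Split each low-density culture between inhibitor and solvent, and sample at roughly 0, 15, 30 and 60 minutes. Pellet quickly without a water wash, treat briefly with alkali, and boil in SDS buffer. Quantify phosphorylated relative to total Igo1, and confirm inhibition by the later loss of new buds.

An early rise confined to inhibitor-treated analogue-sensitive cells, with no band in rim15Δ, indicates that Cdc28 normally restrains Rim15 activity towards Igo1, directly or indirectly. A similar rise in the parent indicates an off-target effect, while a solely late rise suggests a consequence of arrest. An unchanged ratio despite arrest indicates no detectable activation.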